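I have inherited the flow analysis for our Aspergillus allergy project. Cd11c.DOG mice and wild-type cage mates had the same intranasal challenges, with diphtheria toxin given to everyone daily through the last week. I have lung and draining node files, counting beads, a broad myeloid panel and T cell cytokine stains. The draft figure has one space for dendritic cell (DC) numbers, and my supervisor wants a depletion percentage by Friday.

Which cells should that percentage describe? These lungs stayed inflamed through repeated CD11c-directed dosing, so CD64+ inflammatory DCs may have overshot control levels while conventional DCs disappeared. Both MHCII+CD11c+ and CD11b+ totals could be flat after a perfectly useful depletion. I need a separate number for each subset.

First I'll confirm that the files include XCR1, CD11b, Mgl2, CD64 and CD26. If the template dumps everything CD64+, I'll replace that gate with a macrophage marker combination so that I keep the inflammatory DCs.

Next comes the split that decides the answer. After taking out XCR1+ cDC1s, I'll separate the CD11b+ cells into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, and only then select Mgl2+ cDC2s. Inflamed controls will set the boundaries, since weak Mgl2 on inflammatory cells could pass for surviving cDC2s.

I'll convert events to cells per lung and show counts and proportions next to the totals. Each percentage will be 100 × [1 − (mean DOG count / mean wild-type count)].

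Then I'll balance the books. Changes in the non-overlapping subsets, leftovers included, must sum to the parent's change. If inflammatory gains cancel conventional losses, I have masking. I need to see that myself, because the evidence is limited to one strain, model and time point. Precursor recruitment might explain it, but that is untested.

What would convince me that dosing failed? Persistent cDC1s, plasmacytoid DCs and alveolar macrophages would worry me, so I'll check all three. Unchanged interstitial macrophages would not.

If those checks pass, my legend will say "altered DC composition and fewer alveolar macrophages". I'll use T cell IL-17 for the type 17 readout, as toxin itself raises neutrophils in these mice. I'll also analyse the nodes, because calmer lungs can lose untargeted subsets. Naming the responsible subset must wait for Mgl2-DTR, Bdca2-DTR or Batf3-deficient animals.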